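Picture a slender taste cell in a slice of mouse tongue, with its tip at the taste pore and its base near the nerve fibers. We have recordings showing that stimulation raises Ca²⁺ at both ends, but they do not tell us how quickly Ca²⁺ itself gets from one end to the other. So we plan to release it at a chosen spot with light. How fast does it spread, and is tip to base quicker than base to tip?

Many of you would reach for a patch pipette, because then you know what is inside. But think about what a calcium cage is. It is a chelator, and your pipette holds an effectively endless supply. While native buffers wash out, fresh cage keeps arriving and probably swallows the signal as it approaches. In hair cells, that can cost you up to about two thirds of the speed and manufacture a difference between directions. So give up the known concentrations. Use AM esters, and keep the pipette off the cell.

Here is the procedure. First, make up NP-EGTA AM and Fluo-4 AM, each at 4 mM in DMSO. Second, at the last moment, bring each to 20 µM in DMEM with 250 µM sulfinpyrazone, which slows the pumping out of dye. Third, give the tissue 40 minutes at 37°C and three rinses in L-15, then go straight to imaging at room temperature. Taste buds are crowded, so use a confocal if the neighbors glow.

Fourth, take baseline frames and aim a UV spot of about 5 µm at one end. Try 5 ms, going longer only until the other end just answers. Do this for tips and for bases. Fifth, subtract each pixel's preflash mean and divide by that same mean. Display the result by position and time, find when each position reaches half its peak, and fit distance against that time. Your slope is your speed.

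You won't know how much got in, so match amplitudes and stay within a loading batch. Do bigger responses stay flat on top for longer? Suspect saturation and turn down the flash. Does a peak appear later somewhere else? Suspect internal stores.

Finally, this advice rests on sparse evidence from young cochlear tissue, and the sink is unproven. Adult taste cells may need lighter loading. Esters buffer a little too, so try a lower dose and see whether your speed changes.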